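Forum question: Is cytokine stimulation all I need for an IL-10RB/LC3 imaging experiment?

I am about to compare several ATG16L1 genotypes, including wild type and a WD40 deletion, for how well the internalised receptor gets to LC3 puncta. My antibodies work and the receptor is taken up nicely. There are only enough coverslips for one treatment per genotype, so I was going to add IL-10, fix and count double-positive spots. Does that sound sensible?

Best answer: Spend your one treatment on bafilomycin A1 followed by IL-10. Try 75–100 nM for one to two hours, then add 50 ng/ml cytokine for 30 minutes, leaving the drug in. Without it, even wild type gives hardly any double-positive spots, probably because the receptor moves on so fast. With it, expect substantial overlap that drops when WD40 is missing. You may hear that bafilomycin kills WD40-dependent LC3 signals, but that concerns V-ATPase-driven lipidation and does not extend to this measurement. The timings are provisional, so check that wild type clearly exceeds the deletion.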